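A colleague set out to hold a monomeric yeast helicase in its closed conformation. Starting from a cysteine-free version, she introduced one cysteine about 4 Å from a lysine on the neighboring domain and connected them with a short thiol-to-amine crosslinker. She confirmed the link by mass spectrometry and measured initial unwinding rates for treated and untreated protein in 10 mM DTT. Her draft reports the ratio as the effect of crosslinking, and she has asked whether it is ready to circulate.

Circulate the draft with the control as it stands. An untreated sample becomes suspect when two cysteines sit about 4 Å apart, because they can lock the protein through a disulfide that routine DTT may fail to open. One would then titrate reductant alongside the crosslinked enzyme. Her protein has just one cysteine, facing a lysine, so no internal disulfide can form. The untreated enzyme is free to move, and the ratio of initial rates in matched buffer is the appropriate measure.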